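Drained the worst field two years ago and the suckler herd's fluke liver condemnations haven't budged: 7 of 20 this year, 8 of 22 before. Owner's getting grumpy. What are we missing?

They may still be picking up fluke, but these livers can't tell you whether drainage helped, especially if the animals grazed before it.

1. Other habitat may remain, including the new ditches and outfalls. Walk all the grazing, then fence wet patches and fix leaking troughs.
2. Condemnations may reflect old infection, because scarring persists and some flukes can survive beyond two years in untreated cattle. Check the animals' ages and ask the abattoir whether it saw live fluke, though in untreated cows even those could predate drainage.
3. Dosing may be failing. Review product and timing, and check with coproantigen before and two to three weeks after treatment.

The quickest check is antibody testing of 10 to 15 first season calves over six months old at housing. Positives show continuing transmission, while negatives favour old infection or damage.

Tell the owner that 7 of 20 is compatible with a true rate of roughly 15 to 60%, so even a halving could be hidden.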